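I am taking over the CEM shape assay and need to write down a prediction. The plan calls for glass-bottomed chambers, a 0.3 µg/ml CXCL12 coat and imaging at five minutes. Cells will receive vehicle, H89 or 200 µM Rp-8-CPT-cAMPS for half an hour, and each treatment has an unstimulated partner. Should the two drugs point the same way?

The Rp compound has to win a binding site from a messenger made by the cells. Drugs like that can stop working when a stimulus generates too much messenger, so I need to know how hard we are stimulating.

CXCL12 does lift cAMP in CEM cells, partly via calcium, Gi notwithstanding. That is probably why the antagonist fails on a 1 µg/ml coat, making H89's block look spurious. At that dose I would cut the chemokine about threefold before interpreting a disagreement.

But our coat is 0.3 µg/ml, already a level at which these cells deform and this pretreatment reduces the response. There is nothing to adjust.

I predict that both drugs will round resting cells and shrink the chemokine-induced change, though not necessarily equally. I'll run the plan as written, compare each group with its unstimulated partner, and state the coating concentration with the result.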